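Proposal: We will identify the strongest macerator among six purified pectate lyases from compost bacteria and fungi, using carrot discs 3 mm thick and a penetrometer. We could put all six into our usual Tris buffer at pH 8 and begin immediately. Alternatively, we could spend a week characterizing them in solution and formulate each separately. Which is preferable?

Review: The first option fixes one condition for candidates that may want different ones. Such tests shortchange whatever lies furthest from its optimum. Bacterial mutants, for example, can seem to have lost indole's protection against an antibiotic when they merely need a different dose.

Here an enzyme poorly suited to pH 8 could leave the carrot firm and be rejected unfairly. For carrot this is a suspicion, but in infiltrated leaves buffer pH can settle whether a pectate lyase macerates at all.

Take the second option. Measure each enzyme's activity on polygalacturonate between pH 3.8 and 10, then dialyze it into a phosphate-free buffer at its peak. Match protein at 0.4 mg/mL and keep calcium equal. Give neighbouring discs the corresponding final dialysate, since pH alone may change firmness. Include each enzyme at pH 8 as well, which should show how much the shared buffer would have distorted your ranking.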